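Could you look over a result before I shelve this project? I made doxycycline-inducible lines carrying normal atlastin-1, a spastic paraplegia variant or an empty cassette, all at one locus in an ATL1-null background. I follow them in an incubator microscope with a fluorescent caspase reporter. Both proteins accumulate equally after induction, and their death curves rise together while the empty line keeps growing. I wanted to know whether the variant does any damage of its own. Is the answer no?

Keep the project open. Your lines may retain the paralogs ATL2 and ATL3, and normal atlastin-1 on top of those could be an overdose that conceals the variant's separate toxicity. That is only a possibility, but you can test it.

Measure both and silence whichever is abundant before adding doxycycline, gently enough that empty-cassette cells stay healthy. Image all three lines with targeting or control siRNA, normalizing to the correspondingly treated empty line. If silencing flattens the wild-type curve while the variant's still climbs, you have support for a toxic gain of function.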